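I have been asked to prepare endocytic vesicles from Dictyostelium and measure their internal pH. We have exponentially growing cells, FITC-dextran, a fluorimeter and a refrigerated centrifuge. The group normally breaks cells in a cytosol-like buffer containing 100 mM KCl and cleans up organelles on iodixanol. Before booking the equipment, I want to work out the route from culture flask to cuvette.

The buffer is my biggest decision. Above roughly 25 mM monovalent ions, these vesicles can clump and lose acidity, probably because internal protons exchange for external cations while the pump is cold and lacks ATP. Adding ATP later may not repair the loss, so I will use sucrose in place of KCl throughout.

I need 210 mM sucrose, 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol. I will adjust it to pH 7.3 with Tris, since KOH or NaOH would add to the 18 mM potassium and sodium. The sucrose must stay constant, because even brief dilution can cost acidity.

1. I will feed the cells 2 mg/ml FITC-dextran for two hours and wash away free dye.
2. I will suspend them in five volumes of buffer on ice for five minutes, then pass them twice through a 5 µm polycarbonate filter.
3. At 4 °C, I will clear the lysate at 1,000×g for five minutes, then at 2,000×g and 4,000×g for ten minutes each.
4. I will pellet the vesicles at 20,000×g for ten minutes, skipping iodixanol because lengthy purification can cause lasting loss of acidity.
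5. I will resuspend them in the same buffer with 1 mM ATP and 10 mg/ml bovine serum albumin.
6. I will promptly compare the 494/450 nm excitation ratio, at 518 nm emission, with pH standards, then collapse the gradient with 2 µM nigericin as a control.

Fresh vesicles should read a little above pH 6 and approach the buffer's pH with nigericin. Freezing would add nearly half a unit.

The salt limit is approximate, and experience differs between laboratories. I will check pH and clumping across a few salt concentrations at constant osmolarity before relying on it.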